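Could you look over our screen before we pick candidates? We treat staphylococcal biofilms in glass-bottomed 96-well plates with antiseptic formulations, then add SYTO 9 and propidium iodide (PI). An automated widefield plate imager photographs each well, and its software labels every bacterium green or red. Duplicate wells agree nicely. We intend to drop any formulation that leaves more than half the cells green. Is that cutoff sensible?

Hold on to the green wells' formulations. SYTO 9 also binds the cell perimeter, where PI cannot displace it, so damaged cells apparently emptied of nucleic acids remain as green rings. Your imager would blur these into "survivors". Green therefore gives maximum survival and red minimum damage, unless extracellular PI staining is substantial.

Before rejecting a formulation, examine its green cells by structured illumination, score PI-negative rings as damaged, and count colonies. Include untreated and killed controls, because findings differ between labs and you need to establish whether rings occur in your screen.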